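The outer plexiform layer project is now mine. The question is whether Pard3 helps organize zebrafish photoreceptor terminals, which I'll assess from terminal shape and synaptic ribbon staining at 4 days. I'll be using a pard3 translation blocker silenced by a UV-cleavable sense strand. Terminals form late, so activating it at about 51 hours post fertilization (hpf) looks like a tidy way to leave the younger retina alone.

I should uncage at about 30 hpf, with a full 20 minutes of UV or more. My tidy schedule falls in the period, from about 42 hpf on, when uncaging gives hardly any photoreceptor phenotype at 4 days. That knowledge is anecdotal and has no confirmed mechanism, but it is enough to make normal terminals hard to interpret.

Apical length gives me an internal check, because uncaging at 30 hpf reduces its share of the cell by over half. I'll measure it against injected clutchmates that never see UV, in case the cage leaks. I also need intact layers and enough photoreceptors to score.

About half the rods will be missing, so fewer ribbons across the layer could simply reflect fewer cells. I'll score each surviving terminal instead. Early knockdown might also act on progenitors, so a defect wouldn't prove that Pard3 works locally at the synapse.

I'm going with 30 hpf, and if the terminals look normal, I'll require a stain showing Pard3 loss before ruling out a role.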